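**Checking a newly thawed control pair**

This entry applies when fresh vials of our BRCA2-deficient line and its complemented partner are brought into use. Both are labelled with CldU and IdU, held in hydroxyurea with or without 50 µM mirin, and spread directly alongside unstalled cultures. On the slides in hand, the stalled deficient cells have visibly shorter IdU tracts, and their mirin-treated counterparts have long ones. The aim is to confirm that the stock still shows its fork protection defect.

Score the conventional spreads as they are. An extra digestion with S1 nuclease is needed when degradation may spare one labelled strand and leave tracts looking full length, as seems to occur with RAD52 inhibition. These BRCA2-deficient cells lose both nascent strands, and their shortening is already visible, so direct spreading answers the question.

1. Code the slides before imaging, because knowing the genotype can influence which fibres you choose.
2. Select well-separated fibres carrying both labels, since these represent forks that were active across the two pulses.
3. Measure both tracts and calculate the IdU to CldU ratio. The IdU was incorporated last and is lost first, while CldU helps account for fork speed.
4. Compare each line with its unstalled control to show that the shortening follows arrest.
5. Compare the deficient line with its complemented partner to connect the defect to BRCA2.
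6. Quantify the rescue by mirin, which supports a role for MRE11.
7. Accept the stock if an independent repeat agrees, because fibres from one culture are not biological replicates.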